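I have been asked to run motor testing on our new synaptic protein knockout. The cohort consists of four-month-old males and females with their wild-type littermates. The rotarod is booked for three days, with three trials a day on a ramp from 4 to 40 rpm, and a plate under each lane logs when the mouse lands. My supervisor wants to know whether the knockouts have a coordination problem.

A quick plot of landing times could label the knockouts clumsy when they merely let go sooner. The plate counts time spent clinging and circling along with time spent walking. Yet stopping at the first passive revolution could erase a real difference in holding on.

So I will film each lane, note the first full passive rotation, count all rotations, and keep timing until a fall or 300 seconds. I will flag capped and rotation-free trials. Walking time ends at the first rotation, or at the trial's end if there is none. Remaining time is total minus walking, including any resumed stepping.

I will analyze all three times and the counts by genotype and sex, with trials as repeated measures. The walking and remaining differences sum to the total, which locates the deficit.

Shorter walking would fit impaired coordination. Similar walking with earlier falls and fewer rotations would suggest less ability or motivation to hang on. Before calling walking normal, I need its confidence interval to exclude a meaningful loss. Before claiming weakness, I need body weights and grip tests.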